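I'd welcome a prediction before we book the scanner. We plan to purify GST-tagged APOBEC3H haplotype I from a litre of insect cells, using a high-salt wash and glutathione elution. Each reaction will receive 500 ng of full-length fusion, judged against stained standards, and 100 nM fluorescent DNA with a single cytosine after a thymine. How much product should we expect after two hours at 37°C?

Most people would worry that haplotype I accumulates poorly, but you are dosing by measured protein, so low expression won't shortchange the reactions. What I notice is that mass is standing in for working enzyme after a transfer from solid support into solution. A stain counts molecules whether or not they still function, so an unstable enzyme can arrive in the expected quantity and do nothing. If glutathione elution has that effect, your 500 ng will make an empty product lane look like persuasive proof of inactivity.

Be prepared for no detectable product. This very fusion can be clearly active while bound and lose all measurable activity when eluted. I can't give you odds, as the observation hasn't been quantified, and its cause is unknown. A blank from your eluate would not mean that haplotype I is inactive.

I would put freshly washed beads directly into the assay. Resuspend them as a 50% slurry in reaction buffer, and dispense 18 µL portions through a wide-bore tip, remixing each time. Add 2 µL of 1 µM DNA and keep the beads moving throughout your incubation, with E56A beads in parallel. After glycosylase and alkali treatment of the supernatant, you should see product from the wild type alone. Even bound enzyme fades in the refrigerator, so choose a booking that lets you capture and assay on the same day.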